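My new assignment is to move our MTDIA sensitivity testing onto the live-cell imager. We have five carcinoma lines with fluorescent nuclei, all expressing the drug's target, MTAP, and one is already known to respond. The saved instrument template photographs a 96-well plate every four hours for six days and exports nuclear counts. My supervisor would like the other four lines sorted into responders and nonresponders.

Frequent imaging will give me smooth curves, but it adds no exposure time. Cells that track their controls for six days may prove sensitive at nanomolar doses by twelve, perhaps because extra MTAP protects them at first. Our known responder cannot set the clock for the others.

So I need at least 12 days on the instrument. I will titrate widely upward from about 1 nM against 0, 10 and 20 µM methylthioadenosine (MTA), with drug-free wells at each level. Without added MTA, even sensitive cells can look resistant. Medium and both compounds get renewed every 48 hours. Confluent controls would hide inhibition, so every four days I will count live cells and replate into larger wells.

For days 4, 8 and 12, I will adjust for discarded cells, find the dose that halves the count relative to matched MTA-only wells, and record it with the day and MTA level. Twelve days is only a lightly tested guide from prostate cells, so falling values mean extending and erratic ones mean repeating. I will label nothing a nonresponder unless it stays flat to the end.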